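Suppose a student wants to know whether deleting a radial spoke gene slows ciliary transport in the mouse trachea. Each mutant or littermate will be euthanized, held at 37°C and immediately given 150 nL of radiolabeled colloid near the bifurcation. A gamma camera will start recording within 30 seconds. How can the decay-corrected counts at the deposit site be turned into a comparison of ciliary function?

Counts are proportional to the tracer present, so with initial counts C₀ and later counts C(t), percent cleared is 100 × (1 − C(t)/C₀).

The slope of that curve reflects whatever moves tracer away. In a living mouse, breathing can clear a droplet despite immotile cilia, an effect that varies between labs and calls for checking in live assays. These animals receive tracer only after death, when that route has stopped and warm, normal airways retain most of their transport.

The slope therefore measures the cilia's work. Fit the first five minutes and divide the mean mutant slope by the mean littermate slope.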